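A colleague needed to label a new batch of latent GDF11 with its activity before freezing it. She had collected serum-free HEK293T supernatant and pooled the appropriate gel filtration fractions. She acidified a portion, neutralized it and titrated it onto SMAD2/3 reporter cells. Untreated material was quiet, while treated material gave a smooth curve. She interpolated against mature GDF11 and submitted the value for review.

This value may be too high. A latent host contaminant would also stay quiet until acidified and then titrate smoothly, and interpolation would count it as GDF11.

Repeat the titration alongside wells containing 100 nM GASP1, which selectively inhibits GDF11 and GDF8. Interpolate both series first, then label the batch with (equivalents without GASP1 − equivalents with GASP1) × dilution factor. Purify and acidify empty-vector supernatant the same way to see whether it accounts for the uninhibited remainder. Finally, verify that cells expressing the activating protease TLL2 release GASP1-sensitive activity from unacidified material.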